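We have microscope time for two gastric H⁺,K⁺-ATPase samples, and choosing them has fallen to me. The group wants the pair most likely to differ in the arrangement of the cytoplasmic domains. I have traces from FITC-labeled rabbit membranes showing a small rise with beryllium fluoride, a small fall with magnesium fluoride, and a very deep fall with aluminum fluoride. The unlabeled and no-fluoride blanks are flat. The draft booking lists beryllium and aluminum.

Picking the two extremes would commit our microscope time on the strength of a probable dye artifact. Aluminum fluoride can quench FITC far beyond the several percent that domain movements produce, so its state could resemble the magnesium one despite that plunge. The flat blanks don't reassure me, as neither brought dye and complex together.

I'll base the choice on the other two traces, anchored to authentic E2P. That needs one more run, with 5 mM MgCl₂ and 5 mM phosphate in the same potassium-free buffer. After adjusting for added volume and drift, I'll compute 100 × (plateau − baseline)/baseline for all three. I must make sure the slow magnesium fluoride recording covers seven half-times.

If beryllium rises like the reference while magnesium falls, I'll book those two. Their opposite signs suggest different packing of the actuator and nucleotide domains.

I'll list the aluminum conformation as undetermined. It deserves later imaging or a radiolabeled antagonist assay, but I can't recover it by subtracting a free-dye quench, since attached dye may respond differently.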